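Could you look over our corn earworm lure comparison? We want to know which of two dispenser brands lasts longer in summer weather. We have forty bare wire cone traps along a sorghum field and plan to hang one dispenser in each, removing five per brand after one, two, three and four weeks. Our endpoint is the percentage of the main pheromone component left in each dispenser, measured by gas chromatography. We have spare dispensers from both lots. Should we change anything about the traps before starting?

You can leave the traps as they are. Bare wire is a drawback when the aim is to catch many males, because they seem to locate a trap partly by how bright it looks against the crop. For that purpose, I would suggest white cheesecloth around the cone and collector. Your measurement is the chemical remaining in a dispenser, which does not depend on any moth seeing the trap. The cones simply provide realistic exposure, so a standard weathering design is appropriate.

1. Seal five unused dispensers of each brand individually and freeze them on the starting day. These establish the initial load.
2. Divide the field edge into five blocks of eight traps. Within each block, randomly assign the eight combinations of brand and removal week.
3. Hang all dispensers at the same height and in the same position at the entrance. Change gloves between brands, log air temperature, and empty the collectors routinely.
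4. On each removal date, seal the assigned dispensers in separate labeled vials, transport them cold and store them with the unused ones.
5. Extract each dispenser by a procedure suited to its material, adding a known amount of internal standard. Extract a few a second time to confirm that recovery is essentially complete for both brands.
6. Run the extracts in random order with solvent blanks and calibration standards.
7. Calculate percentage remaining as 100 times the amount in an aged dispenser divided by the mean amount in unused dispensers of that brand.
8. Plot the results against days outdoors. If the decline is approximately exponential, regress the natural logarithm of the percentage on days, brand and their interaction, allowing for block. Each brand's half-life is 0.693 divided by the magnitude of its slope, and the interaction tests whether the loss rates differ.

Report both half-lives with confidence intervals. The brand with the longer half-life retains its pheromone longer under your summer conditions.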